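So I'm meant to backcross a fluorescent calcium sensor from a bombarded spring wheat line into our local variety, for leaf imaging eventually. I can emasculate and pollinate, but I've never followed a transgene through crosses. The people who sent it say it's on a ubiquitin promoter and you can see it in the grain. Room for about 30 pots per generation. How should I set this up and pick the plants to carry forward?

I'd cross to your local variety, backcross three times, then self, prescreening grain each round and making the final choice on leaves. First check that the donor's leaves give a usable calcium response to wounding or cold.

Use the donor as pollen parent initially, so fluorescent F1 grain proves the cross took. Keep using carriers as males if pollen transmission is good. Five or six spikes per generation should provide plenty of grain.

Screen under a fluorescence stereo beside local grain, germinating doubtful ones to check the roots. One expressing locus gives about half positives in each backcross. Around three quarters suggests two loci, so favour families segregating 1:1.

Even with a clean ratio, bright endosperm can give dark seedlings, occasionally throughout a line, possibly because bombarded inserts silence. Before crossing, germinate about 30 bright donor grains and some dark ones to check that the seedlings match. If few glow, ask for another event.

Give about 10 pots to carriers already glowing as seedlings and 20 to the local variety, sown in three or four weekly batches so flowering overlaps. Cross from three or four healthy, fertile carriers with even leaf fluorescence and a clear response. If the signal disappears, PCR will distinguish silencing from loss.

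BC3 averages 94% local genome, although BC2 at 88% may do for imaging. After selfing, find homozygotes by looking for plants whose 20 to 30 tested progeny all fluoresce as seedlings. Keep reserve grain from every generation, and image hemizygotes if homozygotes silence.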